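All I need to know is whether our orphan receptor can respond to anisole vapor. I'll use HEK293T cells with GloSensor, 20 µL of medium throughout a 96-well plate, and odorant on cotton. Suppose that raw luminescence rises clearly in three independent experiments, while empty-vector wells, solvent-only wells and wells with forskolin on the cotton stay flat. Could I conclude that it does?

Your cells will sit under very little liquid, and an arrangement that eases access to a living detector can also impair it. With vapor and GloSensor, 20 µL yields roughly a third of the peak that 50 µL does, possibly because of drying, osmotic stress or reduced substrate. Hence the usual starting point is a uniform 50 µL.

That loss would matter if you were interpreting a negative result or quoting sensitivity. It cannot create a rise that requires both receptor and odorant in wells of equal volume. Your response may be smaller than it could be, but the answer would still be yes, and you wouldn't need to repeat it in deeper medium.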